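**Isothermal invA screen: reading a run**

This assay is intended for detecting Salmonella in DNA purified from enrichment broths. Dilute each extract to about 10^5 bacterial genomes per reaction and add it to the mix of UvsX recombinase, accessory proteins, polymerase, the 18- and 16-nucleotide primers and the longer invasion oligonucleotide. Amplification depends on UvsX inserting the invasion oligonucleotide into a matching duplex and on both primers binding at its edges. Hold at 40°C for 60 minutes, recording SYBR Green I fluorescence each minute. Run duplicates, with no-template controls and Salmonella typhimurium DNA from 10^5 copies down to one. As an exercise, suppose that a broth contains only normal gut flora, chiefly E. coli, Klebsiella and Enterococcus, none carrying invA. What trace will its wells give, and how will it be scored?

A wrong answer for this broth would be a false positive. If it occurred while the standards amplified and the no-template controls stayed flat, the cause would have to lie in something those controls lack, most obviously the 10^5 genomes of other bacteria. At 40°C, primers of 16 and 18 nucleotides will find partial matches in that DNA, and UvsX tolerates some mismatches.

Working backwards from a rising curve shows how much would have to go wrong. Exponential amplification needs a duplex that can be reopened in every round. The primers are too short to be loaded efficiently by UvsX, so they depend on the invasion oligonucleotide to expose their sites. A false target would need substantial homology to that oligonucleotide, with extendable matches to both primers immediately beside it and in the correct orientations. Such an arrangement is very unlikely in E. coli, Klebsiella or Enterococcus lacking invA. An isolated mispriming event on frayed or single-stranded DNA yields a product with no invasion site, which goes no further.

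The background DNA also binds SYBR Green directly. However, 10^5 genomes amount to only roughly 0.5 ng, which is small beside the product of a successful amplification and does not increase with time. At most, it would raise the starting fluorescence slightly.

Both wells should therefore give flat traces for the full 60 minutes, resembling the no-template controls and never crossing the threshold. The Salmonella standards should rise progressively later as copy number falls, with occasional dropouts at one copy because some wells receive no template. With those controls behaving as expected, the broth will be scored, correctly, as negative for invA, meaning Salmonella not detected.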